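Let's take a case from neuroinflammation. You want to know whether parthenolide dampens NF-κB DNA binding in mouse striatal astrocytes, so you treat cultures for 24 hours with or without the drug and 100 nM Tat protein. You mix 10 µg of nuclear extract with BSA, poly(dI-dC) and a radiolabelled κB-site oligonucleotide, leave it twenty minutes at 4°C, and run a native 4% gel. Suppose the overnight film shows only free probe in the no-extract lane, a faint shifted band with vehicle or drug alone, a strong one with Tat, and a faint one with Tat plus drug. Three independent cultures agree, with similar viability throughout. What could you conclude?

A shifted band means that something in the nuclear extract has bound the probe, since the probe alone runs free. The first question is whether that binding depends on the κB sequence, because nuclei contain many proteins that stick to any DNA. To explain this result, however, such proteins would have to escape the poly(dI-dC), which is there to absorb them, and then rise with Tat and fall with parthenolide in three independent cultures. General stickiness should be broadly similar between lanes containing equal protein. It could contribute to the faint basal band, but it is a poor explanation for a strong, inducible complex on a κB site. Competition with unlabelled wild-type and mutant oligonucleotides would confirm the specificity, and a supershift would identify the subunits.

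A second possibility is that parthenolide weakens the band by damaging the cells or lowering the recovery of nuclear protein. Turning a strong band into a faint one would require a substantial loss. Similar viability, equal protein input and a comparable basal band with drug alone all argue against that. The pattern also fits the known ability of Tat to activate NF-κB and of parthenolide to inhibit it.

The reasonable conclusion is that parthenolide suppresses the Tat-induced increase in nuclear κB-binding activity, very probably NF-κB, in these astrocytes at 24 hours. It has no evident effect on basal binding, although a faint band leaves little room to detect a decrease. The assay does not distinguish reduced nuclear entry, through inhibition of IκB kinase, from direct impairment of DNA binding, and it does not measure target gene transcription. Within those limits, the drug does dampen the induced binding.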